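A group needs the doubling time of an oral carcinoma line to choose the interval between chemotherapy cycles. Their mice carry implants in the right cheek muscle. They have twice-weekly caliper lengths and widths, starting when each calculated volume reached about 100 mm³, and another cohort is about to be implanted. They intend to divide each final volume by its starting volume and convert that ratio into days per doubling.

Calculate doubling time from imaged volumes in the new cohort. The reason follows from what calipers enclose.

A small cheek tumor is buried in muscle, so the jaws span normal tissue too. Length × width²/2 also ignores true thickness. Write the reading as C ≈ a + bV + e, where V is tumor volume, a is an offset, b is the fraction of growth registered and e is random error. The offset is large enough that almost no tumor can read near 100 mm³.

Averaging duplicates shrinks e, and blinding restrains expectation, but neither removes a. The ratio therefore tends toward (a + bV₁)/(a + bV₀). For illustration, let a = 80 mm³ and b = 0.6. Growth from 25 to 400 mm³ reads as 95 to 320, so four doublings look like fewer than two. The cycle interval would rest on a doubling time more than twice too long.

Removing the offset requires each animal's normal anatomy, which its opposite cheek supplies as long as the tumor is one-sided. This gives the procedure.

1. Acquire cone-beam CT at 0.2 mm voxels, without contrast, before allocation and at follow-up.
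2. Because tumor resembles muscle on CT, use software to threshold teeth and bone, straighten the head and register it to its mirror image.
3. Subtract the healthy side, filter the excess-thickness map and sum the volume, correcting for warped voxel sizes.
4. Inspect overlays, rescan repositioned mice to estimate error, and measure tumor-free cheeks blind with both tools to find their floors.
5. Choose a fresh starting size above the imaging floor and well above rescan error, and randomize within blocks of imaged volume.
6. Compute doubling time as elapsed days × ln 2 / ln(V₁/V₀), assuming exponential growth.

Without imaging, drop the ratio, randomize to candidate schedules on a fixed day and compare later absolute volumes. Do not invert the illustrative equation to rescue old readings. The evidence is narrow and CT's absolute accuracy is unverified, so plot your own caliper-minus-CT differences against size throughout.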